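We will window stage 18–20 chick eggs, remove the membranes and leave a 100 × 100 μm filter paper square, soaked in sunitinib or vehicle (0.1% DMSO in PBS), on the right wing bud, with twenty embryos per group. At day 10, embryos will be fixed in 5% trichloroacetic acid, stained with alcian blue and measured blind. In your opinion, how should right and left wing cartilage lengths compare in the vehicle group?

Comparing a treated wing with its partner relies on the two buds growing symmetrically and on the carrier being close to inert. Local delivery from beads and paper was worked out largely on early chick limb buds, and trichloroacetic acid fixation with alcian staining is routine for wings at about day 10. It needs a skeleton that is still mostly cartilage, in tissue thin enough to stain and clear. Your embryos have those properties.

The main thing to consider is whether the paper itself could shorten the right wing. Damage to the apical ectodermal ridge can truncate a limb, and a barrier inserted into the mesenchyme can disturb patterning. Your square, however, rests on the surface and is small beside a bud roughly half a millimetre to a millimetre along its base. It would have to injure the ridge in a good share of embryos to shift the group, which is unlikely with gentle placement. The vehicle is even less of a concern, since the square carries roughly a nanolitre or two of 0.1% DMSO, which is quickly diluted. Windowing and membrane removal may cost some embryos or slow their growth through drying, but that mostly affects both wings together.

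I would expect right and left cartilage lengths to be essentially equal in the vehicle group, with normally patterned humerus, radius, ulna and digits. Right-to-left ratios should centre on 1, with individual embryos differing by roughly a few percent in either direction and no consistent shortening on the treated side.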